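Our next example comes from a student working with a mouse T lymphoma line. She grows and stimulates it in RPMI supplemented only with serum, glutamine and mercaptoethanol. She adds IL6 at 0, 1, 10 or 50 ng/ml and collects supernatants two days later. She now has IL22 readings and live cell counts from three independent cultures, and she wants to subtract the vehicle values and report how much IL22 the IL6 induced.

Can she? Before you answer, ask what else was in the wells. Many lymphocyte cultures receive IL7 to keep them alive, and in at least some cells IL7 can strengthen the IL22 response to IL6 while doing little by itself. That extra output appears only where the two cytokines meet, so subtracting a baseline leaves it behind. With such cultures, you would wash the cells and test IL6 with and without IL7, watching viability as you went.

Now read her recipe again. It lists serum, glutamine and mercaptoethanol. Her cells receive no IL7 or other supplementary cytokine during either growth or stimulation. She has no maintenance cytokine to wash away, and her proposed analysis is right.

Within each culture, she should average the replicate wells and subtract the vehicle mean from the mean at each dose. She then plots those differences, showing the variation among her three cultures. Her counts will tell her whether higher IL22 simply reflects more cells. She can report the result as this line's response to IL6.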